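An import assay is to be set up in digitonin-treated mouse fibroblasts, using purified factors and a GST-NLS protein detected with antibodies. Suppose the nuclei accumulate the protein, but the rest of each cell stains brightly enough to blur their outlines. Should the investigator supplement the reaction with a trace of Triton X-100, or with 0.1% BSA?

Try Triton first, at 0.01%. In semi-permeabilized HeLa cells given an immunostained GST-NES-NLS cargo, this dose lowers cytoplasmic background while nuclei continue to accumulate cargo and exclude antibodies. Albumin may seem the gentler choice, but the useful fallback is 1% BSA, or 10 mg/mL, and even that looks slightly less effective by eye. A tenth as much cannot be assumed to work.

Because the cells and cargo differ here, confirm the benefit in three parallel reactions containing no blocker, 1% BSA or 0.01% Triton. Success means dimmer cytoplasm with undiminished nuclear signal, even if some background persists.

Next, test the envelope at the end of a full-length reaction. Stain for an intranuclear protein such as PARP, leaving out the usual detergent step. Nuclei should remain unstained, while a control treated with 0.25% Triton should stain. Antibodies probe only the barrier to large molecules, so also confirm that unfixed nuclei exclude a dextran of the cargo's size.

If dextran enters only with Triton, use less or change to 1% BSA. If the cytoplasm dims and the barrier holds, adopt 0.01% Triton.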